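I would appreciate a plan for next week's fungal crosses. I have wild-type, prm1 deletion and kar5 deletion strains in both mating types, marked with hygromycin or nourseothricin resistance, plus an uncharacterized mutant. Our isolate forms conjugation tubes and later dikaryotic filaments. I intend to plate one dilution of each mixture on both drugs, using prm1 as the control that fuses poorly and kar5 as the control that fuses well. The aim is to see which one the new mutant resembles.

The customary readout equates double-resistant colonies with fused cells, but it misses every product that fails to grow. Both your controls could therefore look defective. Dikaryotic filaments offer no assurance: *Cryptococcus deneoformans* makes them, yet often fuses nuclei early, and a single kar5 parent reduces its colony yield to about a third or a quarter. Under the microscope, kar5 cells fuse normally.

I would proceed as follows.

1. Determine when your isolate's nuclei unite. Use contrasting nuclear labels and look in fresh fusion products for one nucleus bearing both. Simply counting nuclei could confuse these with unisexual monokaryons.

2. Replace the single dilution with a pilot series. If karyogamy is early, include three- to fourfold heavier platings for kar5. Support for that figure comes from few strains, so let the pilot overrule it.

3. Cross each mutant with both a wild-type and a matching mutant partner, alongside the wild-type cross. One good copy of the gene may not restore recovery.

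4. Add drug-free plates. Calculate frequency as double-resistant colonies divided by total colonies, each corrected for dilution. Then R = mutant frequency / wild-type frequency.

5. Give most of your effort to imaging, because it is what separates your controls. With one parent fluorescently labeled, score roughly 100 tube-connected pairs per cross at 24 hours. Then F = mutant fraction with both cells labeled / wild-type fraction.

6. Classify the new mutant using both values. Low F, as expected of prm1 by prm1, shows that cell fusion itself is impaired. F near one with low R suggests a later loss, as with kar5 under early karyogamy. Provided pairing rates match, R/F gives approximate relative outgrowth.

If you get the second pattern, check whether products accumulate unfused nuclei, and track some to see whether they divide. Until then, describe poor outgrowth as an inference and leave its cause open.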